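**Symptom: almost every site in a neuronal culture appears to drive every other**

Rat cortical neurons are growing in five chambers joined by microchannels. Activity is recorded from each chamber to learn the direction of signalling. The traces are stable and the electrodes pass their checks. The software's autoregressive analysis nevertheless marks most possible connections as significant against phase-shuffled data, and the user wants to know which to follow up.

Neurons have firing thresholds, so some couplings may be nonlinear. Even a few can make autoregressive measures invent links throughout a network, and phase shuffling does not screen these out.

Run partial mutual information on mixed embedding (PMIME), which selects the past values most informative about each chamber's future. If its network is much sparser and substantially different, distrust the entire autoregressive map. However, PMIME can fail on frequency-specific coupling. Report coupling that seems both band-limited and nonlinear as unresolved. Experience varies between laboratories, so try both measures on simulated cultures with known wiring.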